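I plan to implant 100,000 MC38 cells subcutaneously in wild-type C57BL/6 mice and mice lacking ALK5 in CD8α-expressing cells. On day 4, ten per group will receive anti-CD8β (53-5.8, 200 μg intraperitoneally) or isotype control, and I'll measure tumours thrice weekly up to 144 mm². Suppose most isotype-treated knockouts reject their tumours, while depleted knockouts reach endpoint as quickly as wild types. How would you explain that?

If this experiment misled you despite clean controls, one route would be that the antibody removed something besides T cells. CD8α-expressing dendritic cells cross-present tumour antigen, and losing them could abolish rejection without the isotype group revealing why. However, those cells carry CD8αα homodimers, whereas 53-5.8 binds CD8β, found on conventional CD8αβ T cells. Your choice of antibody spares the dendritic cells, so that explanation doesn't hold up.

The other step that depletion can't see is where the deletion acts. If your Cre also removes ALK5 from dendritic cells, improved priming could contribute to rejection, which would still disappear without T cells. That would require both substantial recombination in those cells and an effect strong enough to clear tumours. A direct effect on T cells is more likely, particularly if your driver uses the E8I enhancer, which is largely restricted to mature CD8 T cells. Either way, the requirement for T cells stands.

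I would conclude that rejection in the knockouts depends on CD8αβ T cells, most likely because losing ALK5 releases them from TGF-β suppression and lets them accumulate in the tumour and kill more effectively. Depleting on day 4 allows the tumours to implant but removes the effectors before they can clear them, so growth returns to the wild-type pace. Confirm depletion by staining for CD3 and CD8α, since bound antibody can mask CD8β. To show that the advantage is intrinsic to T cells, transfer purified knockout or control CD8 T cells into matched tumour-bearing hosts.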